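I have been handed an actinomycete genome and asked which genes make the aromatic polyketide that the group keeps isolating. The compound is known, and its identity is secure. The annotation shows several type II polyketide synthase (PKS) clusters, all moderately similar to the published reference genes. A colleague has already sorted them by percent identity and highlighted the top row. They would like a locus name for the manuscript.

What does that top row tell me? Core genes are conserved across different products, so mostly it tells me about ancestry. The references might even be fragments with putative assignments. The real producer could lose every comparison and have no database hit to a structural relative.

I should start from the molecule. I'll list the enzymes its distinctive decorations require, run characterized examples through tblastn against the whole genome, and see where a complete set sits together. Suppose it sits in a lower row, alongside a ketosynthase, chain length factor and acyl carrier protein. I'll be tempted to let the highlighted cluster supply the backbone anyway, but the lower one already has that machinery. My first hypothesis must be that it makes everything. If the candidates share the tailoring genes, I'll write "unresolved."

This reasoning has thin support, and labs have had mixed results, so I need my own check. I'll compare every candidate's expression in producing and nonproducing cultures, disrupt the ketosynthase that follows production, and look for product loss that complementation reverses.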